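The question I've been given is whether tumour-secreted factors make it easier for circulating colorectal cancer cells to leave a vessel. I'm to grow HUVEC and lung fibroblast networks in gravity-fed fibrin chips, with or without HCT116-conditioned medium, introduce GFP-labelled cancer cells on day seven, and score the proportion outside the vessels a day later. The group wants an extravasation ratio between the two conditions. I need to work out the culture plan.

That ratio only means something if cancer cells can travel through both sets of vessels. If they pile up at the entrance of the conditioned networks, I'll be scoring a small, unrepresentative group. So the conditioning dose comes first.

I might have reached for half-and-half, or for whatever gives most αvβ3 in a dish. But the marker rises on into the doses that spoil delivery: at a half or above, networks turn highly abnormal and can't be trusted to perfuse. Since that is a judgement from looking at cultures, I'll include a half in my pilot and see for myself. A third gives open vessels with roughly 50% greater diameter.

I'll withdraw VEGF and FGF after 24 hours of complete EGM-2 and start conditioning at 48 hours, leaving the other supplements' final concentrations unchanged. A few chips each will get zero, a third, a half, or half cell-free DMEM with serum, followed by dextran and width measurements on day seven. If a third fails while untreated chips perfuse, I'll step down. If it widens the vessels and fills reliably, the cancer cells go into chips grown at a third.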